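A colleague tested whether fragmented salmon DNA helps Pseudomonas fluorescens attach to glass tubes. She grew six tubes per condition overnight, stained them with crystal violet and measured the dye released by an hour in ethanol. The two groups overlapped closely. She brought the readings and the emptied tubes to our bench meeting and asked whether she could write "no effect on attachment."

Most reviewers would first check replicate agreement and the spectrophotometer's linear range. Neither check can detect dye that stayed on the glass. Ethanol may leave more behind in DNA-treated biofilms, making unequal staining read as equal. Our advice was to give every original tube, even the clean-looking ones, an hour in 10% acetic acid, matching the ethanol volume. She should read this at 570 nm against the acid and compare the groups for both fractions. Until then, she can say only that ethanol-extractable dye did not detectably differ.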